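A crab physiologist would naturally take an organ with little hormone in it to have released its store. But I read that one molting hormone sits in small patches that easily tear away during dissection. An incomplete organ can look emptied, even while an evenly spread control peptide seems fine.

I also read about washing fat out of lipid extracts with hexane. Phospholipids stay in the methanol layer, so all looks well, but ceramides partly depart with the fat. Both times, the target favours the discarded part, while something else stays and gives false reassurance.

Now for my own job.

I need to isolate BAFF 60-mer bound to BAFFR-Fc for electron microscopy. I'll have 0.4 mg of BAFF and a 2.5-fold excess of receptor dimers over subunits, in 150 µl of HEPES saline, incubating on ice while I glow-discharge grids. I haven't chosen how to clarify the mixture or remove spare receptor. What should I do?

Clarifying will make me choose a fraction, and I could choose the one without my target. A pellet would be my torn patch or hexane layer, and a healthy peak of free receptor my false reassurance. I might lose all the complex and decide that it can't be isolated.

With excess atacicept, BAFF 60-mer precipitates nearly completely on ice, then redissolves at room temperature as intact, coated particles. The cause isn't known, so I can only suspect it for BAFFR-Fc. Unlike the hexane loss, though, this one could be useful, since spare receptor would mostly stay in the liquid.

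I'll chill and rewarm a few microlitres first. If they cloud and clear, I'll spin cold, check the supernatant for BAFF, and dissolve the pellet in room-temperature buffer. The size-exclusion column and fractions will stay at room temperature too. Only if warming fails will I try dilution or more receptor.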